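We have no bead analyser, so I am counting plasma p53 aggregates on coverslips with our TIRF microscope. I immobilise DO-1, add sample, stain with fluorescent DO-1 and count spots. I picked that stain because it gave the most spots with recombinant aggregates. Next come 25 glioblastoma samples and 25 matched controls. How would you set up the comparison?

Using one antibody twice is the standard way to exclude monomers, but native p53 dimers and tetramers can still produce spots, probably crowding your control fields. Recombinant aggregates cannot reveal this weakness.

Leave DO-1 on the glass and label some PAb240, which binds an epitope uncovered when p53 unfolds. Stain separate wells with each detector, using at least ten cases and ten identically collected controls. Select the stain that distinguishes cases while control counts stay near those of blank wells. I expect that to be PAb240, even with fewer spots overall.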